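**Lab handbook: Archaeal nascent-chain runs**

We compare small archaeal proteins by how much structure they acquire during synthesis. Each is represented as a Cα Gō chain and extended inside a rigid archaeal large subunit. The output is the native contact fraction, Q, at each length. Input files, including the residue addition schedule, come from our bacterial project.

The schedule was inherited from a different tunnel. Geometry and friction probably determine how quickly a chain clears space, and growth that outruns this movement can inflate Q, apparently through crowding.

1. Match the contact energy to the measured folding free energy, because excess stability can trap chains.
2. Scale the real time per residue by simulated over experimental refolding time, to preserve relative rates.
3. Measure escape time after release, because intervals far below it are doubtful.
4. **Always run a tenfold slower control**, even for proteins that fold after release, since the estimates above are rough. Use 30 to 50 independent trajectories per rate. Take the shortest interval whose mean Q matches its control within uncertainty at all lengths, and retest before accelerating.
5. Slow down if speed raises Q. Evidence for crowding is sparse, so look for greater tunnel occupancy and for loss of the excess on pausing or removing the ribosome.
6. Prefold chains partly in the tunnel with stronger contacts, then reset the energy. Quick melting indicates that low Q reflects instability rather than haste.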